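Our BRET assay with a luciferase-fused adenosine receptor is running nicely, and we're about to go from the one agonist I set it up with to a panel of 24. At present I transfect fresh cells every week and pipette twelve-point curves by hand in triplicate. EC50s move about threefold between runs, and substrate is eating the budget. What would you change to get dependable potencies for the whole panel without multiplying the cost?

I'd replace the weekly transfections with one large frozen batch, since varying receptor expression is the likeliest cause of your drift. Freeze single-use aliquots 24 hours after transfection, and check a thawed one against fresh cells. A stable line is better if the work will run for many months.

Then make these changes:

- Move to white 384-well plates at 20 to 30 µL if your reader allows, cutting substrate per well about fourfold.
- Try substrate at half and a quarter of your current concentration, keeping the lowest that preserves the ratio and its precision.
- Locate each potency with tenfold steps, then run eight to ten points in duplicate on three separate days. Independent runs tell you more than triplicates.
- Prepare single-use dilution plates with a multichannel, keeping DMSO, temperature and read time constant.
- Include your original agonist on every plate, and report pEC50 and maximum response relative to it.

If the reference still drifts, especially with a high baseline, suspect endogenous adenosine. Wash the cells and compare curves with and without adenosine deaminase at about 1 U/mL, omitting it for adenosine and other susceptible agonists.

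Before committing the panel, run the reference on three days in the new format. EC50s within twofold are good enough to proceed.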